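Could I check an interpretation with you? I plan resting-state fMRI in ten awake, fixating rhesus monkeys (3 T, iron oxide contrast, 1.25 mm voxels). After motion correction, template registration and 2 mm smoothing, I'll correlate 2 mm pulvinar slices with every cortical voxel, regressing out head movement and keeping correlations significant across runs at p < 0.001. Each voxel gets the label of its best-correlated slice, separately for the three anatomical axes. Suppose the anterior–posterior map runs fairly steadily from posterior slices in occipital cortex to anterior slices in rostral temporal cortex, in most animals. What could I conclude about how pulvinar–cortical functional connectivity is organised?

Keeping only the best-correlated slice discards information, since a cortical voxel may couple almost equally to several slices. Smoothing makes neighbouring slices more alike, so near ties can produce sharp but arbitrary borders. However, noise would give patchy labels, and one unusually clean slice would tend to win everywhere. Neither readily produces the same ordered sequence across centimetres of cortex in most animals. That requires a systematic shift in relative coupling.

Signal mixing could supply such a shift locally. Smoothing and registration blur signals over a few millimetres, while iron oxide, besides providing blood-volume contrast, darkens tissue around large vessels. These effects could bias an edge slice or medial temporal cortex beside the thalamus, but they have too little reach to order the whole occipitotemporal sequence.

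The slicing axis also limits interpretation. The pulvinar lies obliquely, and successive slices contain different proportions of its subdivisions, so an oblique gradient or a series of distinct nuclei could appear as an anterior–posterior progression. Either would still be spatial organisation, and the other two maps will help establish its orientation.

The result would therefore support a coarse topography of pulvinar–cortical functional connectivity, with the strongest coupling shifting from posterior to anterior pulvinar as cortical position moves from occipital to rostral temporal cortex. It describes preferred coupling, allows considerable overlap, and does not establish direct anatomical connections or their direction.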